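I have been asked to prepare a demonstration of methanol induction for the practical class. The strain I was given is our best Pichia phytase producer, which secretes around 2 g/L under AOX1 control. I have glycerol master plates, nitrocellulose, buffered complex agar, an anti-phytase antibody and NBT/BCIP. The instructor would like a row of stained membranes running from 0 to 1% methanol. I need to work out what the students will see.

Most people would plate the best producer and expect a row running from white to purple. I should expect purple all the way along, including zero. Coming off glycerol probably allows a little AOX1 expression, and a little of this strain's output, trapped for hours, could saturate the stain. Adding smaller doses would not fix that.

So I need a weak secretor for the gradient, ideally a phytase clone making tens of milligrams per liter. I will run it beside the best producer at 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1%, looking for a rise around 0.05–0.2%. An empty-vector strain will be my blank. I will keep the zero plates in another incubator, rinse away the cells and develop everything for the same time.

There is little evidence behind that prediction for zero, and stray vapor could contribute, so I will rehearse before class. If the strong producer looks uniform, a Western of serially diluted, density-matched supernatants can show whether its output really changes.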